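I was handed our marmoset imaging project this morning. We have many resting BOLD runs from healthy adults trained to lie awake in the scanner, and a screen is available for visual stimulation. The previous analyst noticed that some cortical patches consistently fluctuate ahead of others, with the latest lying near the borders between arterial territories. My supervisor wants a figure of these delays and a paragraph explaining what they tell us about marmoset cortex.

The usual move would be to call this a transit map, but that assumes every patch responds equally fast. In humans, local hemodynamic timing varies by seconds and arterial arrival by only around half a second. My late borders most likely respond slowly, perhaps because their small vessels are sparser. One simultaneous nudge, such as a blood pressure change, could then masquerade as a wave.

I need a trustworthy resting map first. I will band-pass at 0.01–0.1 Hz, resample to roughly 0.2 seconds, and find the shift τ, up to 6 seconds either way, that maximizes corr[voxel(t+τ), gray matter mean(t)]. I will discard peaks below about 0.3, after checking that threshold against a null that accounts for autocorrelation and run length. Otherwise noise could invent routes.

The decisive question is whether the same ordering appears when the trigger does not travel. I will present a wide-field reversing checkerboard for 6 seconds, followed by 24 seconds of rest, and compute lags relative to the mean of the activated cortex. Our long recordings also let me run spatial and then temporal independent component analysis and time voxels against each network's own signal, although tiny networks may tell me little.

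I will then center the maps, correlate each with the global one where they overlap, and test the Fisher-transformed values across animals. I must avoid aligning network offsets to the global map, which would flatter a composite.

If networks share the delays, regressing out the global signal will not clear them, even with voxelwise shifts. Any neural claim will need a regional timing correction, which the global lag map can approximate.

Labs disagree on this, and the limited human evidence may not transfer to marmosets, so I have to check. If the maps match, I will write that the lags most likely reflect regional response timing, adding that arrival probably covaries and that veins add real transport delay.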